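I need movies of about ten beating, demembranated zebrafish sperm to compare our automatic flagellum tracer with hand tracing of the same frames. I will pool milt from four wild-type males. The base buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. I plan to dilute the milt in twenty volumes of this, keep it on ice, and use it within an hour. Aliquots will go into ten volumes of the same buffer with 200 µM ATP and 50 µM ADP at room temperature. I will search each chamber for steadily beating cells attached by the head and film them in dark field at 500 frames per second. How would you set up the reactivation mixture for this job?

Your tracer and your hand tracing will see identical frames, so the mixture only has to give you clear, steady bends in about ten cells. It does not have to reproduce the beat of an intact sperm. After mixing, you will have roughly 180 µM ATP and 45 µM ADP, with magnesium in ample excess. That is enough MgATP to drive dynein, probably below its top speed. Even a 50 Hz beat would give you ten frames per cycle.

The ADP deserves a moment, because it can occupy dynein's catalytic site and slow sliding, while also binding regulatory sites that help the motor stay active. With four times as much ATP as ADP, I would expect a modest change in frequency or bend shape, with little risk of arrest. Either change would appear in both tracings and leave your comparison intact.

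Could the detergent cause trouble? It stays at 0.5% during reactivation, but NP-40 is nonionic and removes membranes while largely sparing the axoneme. Your salt concentration is far below that used to extract dynein arms, and DTT, ice and the one-hour limit all reduce deterioration. EGTA keeps calcium low, which may affect the symmetry of the beat but should not prevent it. The milt ends up diluted more than two hundredfold, so the cells are also unlikely to exhaust the ATP during a short recording.

Some axonemes will probably fail to reactivate, and choosing steady, attached cells would bias a survey of sperm motility. Here it only means that your validation applies to that kind of movie. Milt from four males should supply so many sperm that even a poor reactivation rate leaves far more than ten candidates.

I cannot predict the fraction that will beat, but I am fairly confident it will be enough, and the first chamber will show you. I would make the mixture exactly as you describe, with 200 µM ATP and 50 µM ADP in the same buffer, and start filming.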